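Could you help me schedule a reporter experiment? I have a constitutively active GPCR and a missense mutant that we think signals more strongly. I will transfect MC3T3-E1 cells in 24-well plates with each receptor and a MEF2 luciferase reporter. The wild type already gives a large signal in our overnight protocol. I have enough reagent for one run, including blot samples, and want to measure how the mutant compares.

Transfect in the morning and lyse about 9 hours after adding the mix. Your wild type is already strong overnight, so by 24 hours both receptors could be at the assay's upper limit, concealing even a threefold advantage. Membrane proteins can drive a reporter within the same day despite acting indirectly.

1. Give replicate wells 100 ng of reporter plus 100 ng of wild-type, mutant or neutral plasmid.
2. Harvest luciferase and immunoblot wells together, so that you can check for equal receptor levels at the moment of comparison.
3. Compute fold induction as receptor signal divided by neutral signal. Your answer is mutant induction divided by wild-type induction, quoted with its time and dose.
4. Spend any spare wells on a later harvest with its own controls. Both receptors should be clearly above background early and higher afterward.

The evidence for this exact hour is narrow, which is why the last step helps. In future runs, go somewhat later if signals were faint, or use an earlier harvest or less receptor plasmid if they had already leveled off.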